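A trypanosome microscopist would naturally assume that fixing cells at growth temperature gives the truest picture. Yet warm formaldehyde can leave proteins under the parasite's coat unstainable, probably by linking the coat into a barrier. Cold fixation reveals them.

Similarly, a mosquito gut full of malaria parasites can look empty when fixed in paraformaldehyde and stained with one surface antibody. Fixation probably changes the site recognised, since unfixed guts do stain. Both preparations contain the target but leave it unrecognisable.

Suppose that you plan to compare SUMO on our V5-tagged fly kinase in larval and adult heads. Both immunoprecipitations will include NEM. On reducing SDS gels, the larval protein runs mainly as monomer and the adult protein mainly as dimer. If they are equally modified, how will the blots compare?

These samples differ in packing, and the more obstructed sample tends to read lower. The dimer, like the fixed specimen, may exclude antibody, falsely suggesting that adults lose SUMO. Here, however, gentler handling would preserve the obstacle.

An SDS-resistant dimer can mask SUMO on a blot even when its tag stains, so dissociate it:

1. Divide the washed beads, preparing one portion normally.
2. Heat the others in reducing 2× SDS loading buffer, provisionally for 5, 15, 30 and 60 minutes at 95°C.
3. Blot for V5, and select the mildest treatment that converts nearly all dimer into monomer.
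4. Probe both stages for SUMO after that treatment, alongside the normal portions.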